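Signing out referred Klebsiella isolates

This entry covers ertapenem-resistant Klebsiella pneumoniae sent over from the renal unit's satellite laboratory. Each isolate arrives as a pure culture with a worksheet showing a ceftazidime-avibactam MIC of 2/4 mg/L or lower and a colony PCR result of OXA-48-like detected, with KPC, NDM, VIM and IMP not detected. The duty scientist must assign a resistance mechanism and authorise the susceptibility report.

A susceptible ceftazidime-avibactam result needs caution when nobody has looked for metallo-β-lactamases, or when one has been found, because standard media may hold too little zinc for a producer to show resistance. These isolates have already tested negative for the three main families, and the enzyme detected fits their profile. Follow the normal sign-out.

1. Match the worksheet to the culture and confirm that the PCR and susceptibility controls passed. This ensures that both results are valid and describe the same organism.
2. Enter the mechanism as an OXA-48-like carbapenemase. It accounts for the ertapenem resistance, and its inhibition by avibactam accounts for the low MIC of the combination.
3. Release ceftazidime-avibactam as susceptible without a warning comment, since the MIC is within the breakpoint of 8/4 mg/L.
4. Close the workup without EDTA testing or added zinc. Genotype and phenotype agree, leaving no discrepancy to investigate.
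5. Notify the renal team and infection control, as for any carbapenemase producer, because the resistance can spread between patients.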